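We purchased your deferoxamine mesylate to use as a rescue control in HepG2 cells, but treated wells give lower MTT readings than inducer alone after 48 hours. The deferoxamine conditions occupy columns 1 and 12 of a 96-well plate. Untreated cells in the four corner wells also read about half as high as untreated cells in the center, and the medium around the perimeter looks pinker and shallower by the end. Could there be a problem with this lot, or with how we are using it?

The likeliest problem is evaporation from the edge wells. Your untreated corners read half as high without any deferoxamine, and shallow, pink medium indicates water loss and a rise in pH. Because all the deferoxamine wells are on the edge, this plate cannot separate treatment from position, and it gives no reason to suspect the lot.

Deferoxamine itself may also contribute. Over 48 hours, iron depletion slows HepG2 proliferation and mitochondrial metabolism, which can lower the MTT signal even when cells are protected.

One more plate should distinguish the two:

1. Fill the outer 36 wells with 200 µL of sterile PBS and distribute conditions across the inner 60. Check the incubator's water tray and CO2.
2. Seed about 5,000 to 8,000 cells per well, leaving the plate at room temperature for 20 minutes so they settle evenly.
3. Include vehicle, inducer alone, and deferoxamine at 10, 30 and 100 µM with and without inducer, at least in triplicate. Add deferoxamine one to two hours ahead, and include cell-free blanks.
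4. Prepare the stock fresh in water, for example at 10 mM, since solutions deteriorate on storage.
5. If you are inducing ferroptosis, include 1 µM ferrostatin-1 as an independent rescue control.
6. Read at 24 hours if your inducer allows, using a dose that kills about 50 to 80% of cells. Compare each combination with its matching deferoxamine-only control.

If rescue appears, the layout or exposure time was responsible. If deferoxamine alone still lowers the signal, use the highest tolerated dose or measure death directly with propidium iodide or LDH release. If neither compound rescues, the inducer may be too strong or killing by another route.

If ferrostatin-1 rescues but fresh deferoxamine does not in a direct death assay, try a six-hour pretreatment, as it enters cells slowly. Should that fail too, send us the lot number and plate data so we can investigate.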